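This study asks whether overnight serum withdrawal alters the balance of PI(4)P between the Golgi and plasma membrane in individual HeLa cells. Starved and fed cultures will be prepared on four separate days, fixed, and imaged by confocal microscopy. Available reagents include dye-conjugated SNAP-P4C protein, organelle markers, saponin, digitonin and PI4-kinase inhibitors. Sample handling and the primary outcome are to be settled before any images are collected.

Both pools will be measured in each cell from one saponin preparation. A separate digitonin arm would be necessary for an antibody, but P4C detects Golgi, surface and endosomal lipid simultaneously, so splitting would only remove the pairing.

Cultures will receive prewarmed (37°C) 4% paraformaldehyde with 0.2% glutaraldehyde for 20 minutes, followed by an ammonium chloride quench. Staining will last 60 minutes on ice in PIPES buffer containing 0.5% saponin, 5% BSA and 500 nM probe. Cold washes and post-fixation in 2% paraformaldehyde will follow.

Markers will define masks for all three compartments. Nuclear signal, which is probably nonspecific, will be excluded. The outcome per cell will be:

R = (Golgi mean − background) / (plasma membrane mean − background).

Median R will be compared between conditions, paired by day.

Equal detection across compartments is unproven, so R will be reported as a relative index. We will check that it rises with GSK-A1 and falls with PI4KIIIβ-IN-10, each given at 100 nM for 30 minutes, before interpreting any effect of starvation.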